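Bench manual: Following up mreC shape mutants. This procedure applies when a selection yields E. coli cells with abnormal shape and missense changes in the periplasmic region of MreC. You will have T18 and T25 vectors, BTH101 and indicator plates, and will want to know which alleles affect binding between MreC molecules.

1. Clone codons 33–367 of each allele into both vectors, adding no signal peptide. Cytoplasmic expression is the choice that matters most, because some alleles that lose signal this way look entirely normal as full-length fusions.
2. Spot co-transformants on selective LB with X-gal (40 µg/mL) and IPTG (100 µM), and leave overnight at 30°C. Include the wild-type domain and empty vectors to define positive and negative.
3. Immunoblot the negatives to catch degradation. An intact band still leaves misfolding possible.
4. Rebuild candidates in full-length, cysteine-free MreC and add L108C, which allows a retest in the membrane. Recheck cell shape, because many mutants lose their phenotype in this background.
5. Give cells 200 µM bismaleimidoethane for 15 minutes on ice to link neighboring cysteines, then stop the reaction with 28 mM β-mercaptoethanol.
6. Compare each dimer fraction with that of the L108C-only parent. A decrease can reflect dissociation or altered conformation, so record it as impaired crosslinking and advance those alleles for further study.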